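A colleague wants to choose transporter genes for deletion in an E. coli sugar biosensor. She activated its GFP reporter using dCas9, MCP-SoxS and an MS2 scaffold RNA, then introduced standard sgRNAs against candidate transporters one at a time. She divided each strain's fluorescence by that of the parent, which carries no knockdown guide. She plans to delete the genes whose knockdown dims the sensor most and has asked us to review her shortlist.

When guides share dCas9, a plain sgRNA can largely suppress activation even without a target, apparently by outcompeting the scaffold RNA. Her dim strains therefore need not indicate relevant transporters. Before choosing deletions, she should put every knockdown spacer on the activator's MS2 scaffold, target downstream of each promoter and repeat the ranking. Guides bound there still repress despite recruiting SoxS. Labs report mixed results, so she should confirm knockdown and compare the parent with a strain expressing a targetless guide. Their fluorescence should match.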